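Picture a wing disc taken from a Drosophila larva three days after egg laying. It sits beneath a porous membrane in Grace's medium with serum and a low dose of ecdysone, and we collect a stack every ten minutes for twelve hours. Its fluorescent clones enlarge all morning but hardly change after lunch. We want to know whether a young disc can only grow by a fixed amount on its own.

Before you credit the disc with a limit, ask what the larva had been doing for it. One service was clearing extracellular adenosine, which can hold back proliferation. Our medium was designed mainly around older discs, and a young one can look beautiful in it while slowing down.

So the next experiment is to supply adenosine deaminase at about 8.3 ng/ml. That means 41.5 microlitres of a fresh 10 µg/ml dilution in 50 millilitres of medium. Give half your sibling discs the enzyme from the moment of dissection, and give the rest vehicle. Keep some of each out of the laser to check for phototoxicity. Then look at afternoon mitoses and volume growth, hour by hour.

Should treated discs carry on growing, the original ceiling was not intrinsic, although you have not proved that adenosine caused it. Should both groups stall, investigate oxygen, compression and insulin signalling. Methoprene, a juvenile hormone mimic, reportedly does not help. The enzyme's benefit has only been described qualitatively, which is why your vehicle control matters.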